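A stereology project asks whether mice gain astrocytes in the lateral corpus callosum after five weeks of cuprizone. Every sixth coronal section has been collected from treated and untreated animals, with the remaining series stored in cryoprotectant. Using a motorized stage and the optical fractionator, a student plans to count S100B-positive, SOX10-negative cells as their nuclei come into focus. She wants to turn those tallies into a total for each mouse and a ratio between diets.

An astrocyte enters a stereological tally only if the stain reveals it. Unbiased sampling therefore estimates the number of labeled cells, however many others are present.

1. Write down the estimator. The fractionator divides the tally by the product of the section, area and thickness sampling fractions. If the region holds N astrocytes and the marker labels a fraction c, the expected estimate is cN. Adding counting frames improves precision but leaves c untouched.

2. Form the comparison. The treated-to-control ratio is approximately the true ratio multiplied by c(treated)/c(control). Accurate totals thus need high coverage, and accurate ratios need similar coverage.

3. Consider the location. S100B labels almost every GFAP-positive cell at the demyelinating midline, but laterally it can miss a third or more, even in untreated mice. SOX10 exclusion removes oligodendroglia without restoring those astrocytes. This rough size rests on limited evidence and cannot serve as a correction factor.

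4. Estimate c locally. Stain a stored series from each diet for GFAP, S100B, SOX10 and DAPI, keeping the mediolateral boundaries fixed. Sort SOX10-negative cells into GFAP only (G), S100B only (S) and both (B). The visible population is G+S+B, so S100B covers (S+B)/(G+S+B) and GFAP covers (G+B)/(G+S+B). Astrocytes with neither marker are absent from the denominator, making these upper bounds.

5. Select the marker that best meets both requirements in step 2. In demyelinated lateral callosum, GFAP is the better starting choice. If neither qualifies, validate ALDH1L1 in this tissue.

6. Adjust the counting rule. GFAP leaves nuclei unstained, so count a DAPI nucleus only when focusing through it reveals a continuous GFAP-positive soma or emerging processes. A passing fiber does not qualify.

The result is an estimate of marker-positive astrocytes. Since reactivity can raise GFAP's own coverage, the student needs an independent marker to agree before concluding that the mice gained astrocytes.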